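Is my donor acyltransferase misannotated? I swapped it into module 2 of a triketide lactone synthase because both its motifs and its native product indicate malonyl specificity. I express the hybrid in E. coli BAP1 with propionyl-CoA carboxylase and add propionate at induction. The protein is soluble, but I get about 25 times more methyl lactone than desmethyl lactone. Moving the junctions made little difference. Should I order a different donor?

Calling it misannotated now could make you throw away a working domain. Your ratio reflects selectivity multiplied by substrate supply. You are feeding the methylmalonyl-CoA pool, while malonyl-CoA is tightly regulated, drained by fatty acid synthesis and depleted once growth stops. A true malonyl domain can give your result under those conditions.

Put Rhizobium trifolii matC (the importer) and matB (the ligase) into your strain under lacUV5, since malonate alone achieves little. Grow to OD600 0.6 in rich defined medium, cool to 18 °C, and add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which your other module still needs. Extract after six days. Include controls lacking the genes, the malonate and both.

Judge the donor from the fully supplemented flasks, and make sure the amount of desmethyl lactone actually climbs. A swing of a hundredfold or more is possible and would reverse your ratio, but it is not established for every domain. If little changes, measure malonyl-CoA. Once you know it rose, annotation, folding and gatekeeping become fair suspects.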